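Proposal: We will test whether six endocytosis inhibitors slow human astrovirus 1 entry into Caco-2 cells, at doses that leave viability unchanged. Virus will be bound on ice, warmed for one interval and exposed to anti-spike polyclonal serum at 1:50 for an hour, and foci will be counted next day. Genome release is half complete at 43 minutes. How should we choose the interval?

Review: Toxicity is the usual objection to such inhibitors, but your doses already answer it.

My concern is that your only timing comes from a different assay. A measured half-time reflects the stopping procedure as well as the biology, so an earlier event can register later. Since uptake precedes uncoating, 43 minutes looks ample, yet it could leave your controls with too few foci to reveal inhibition.

For this virus, antibody escape lags well behind genome release. Half-escape takes about an hour with a monoclonal and two with polyclonal serum, possibly because antibody hinders entry already under way. Please add a vehicle-only curve with your own serum at 0, 30, 60, 120, 180 and 240 minutes, extending it if counts are still rising. Confirm that time zero gives almost no foci, divide each count by its no-antibody control, and test the inhibitors where that fraction reaches 0.5.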